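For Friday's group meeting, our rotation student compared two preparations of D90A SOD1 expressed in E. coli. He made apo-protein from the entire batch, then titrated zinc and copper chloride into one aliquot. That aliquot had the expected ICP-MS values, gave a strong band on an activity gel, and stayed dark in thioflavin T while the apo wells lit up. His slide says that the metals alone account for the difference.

The slide overreaches, because copper can irreversibly oxidize free cysteines without either check noticing. Whether oxidation itself stops aggregation remains uncertain, but stripping the entire batch eliminated his best control. He should purify more, leave its cellular metals in place, and compare all three preparations by maleimide-PEG thiol labeling. He should then test the titrated aliquot where the untouched protein aggregates, and strip it again. If its thiols are intact and aggregation returns, he can credit the metals. Otherwise, he should present untouched versus apo-protein, with measured metal occupancies.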